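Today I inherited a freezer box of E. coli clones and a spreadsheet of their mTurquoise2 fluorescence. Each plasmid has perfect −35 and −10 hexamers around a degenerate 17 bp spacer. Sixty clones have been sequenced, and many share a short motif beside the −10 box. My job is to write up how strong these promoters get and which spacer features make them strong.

I am tempted to call that motif an activator, but every clone here had to grow first. With such a good core promoter, most variants might never have formed colonies. The motif could be common because it turns transcription down enough for survival, and my brightest clone might only mark what cells tolerate.

So I need fresh, replicated assemblies of this design, a version with a 15 bp spacer, and a version lacking both hexamers. I'll use equal DNA and one batch of competent cells. Dividing library colonies by control colonies will estimate survival, which I'll judge against replicate scatter.

Then I'll sequence several dozen of each. Chance predicts 1/4^k for k particular bases at one position, and the promoterless clones will show whether synthesis explains any excess. If it doesn't, I'll fix the motif in a new random library and see which way output moves.

Weakening translation wouldn't excuse me from this, since transcription itself could be harmful. I don't know whether this vector is affected. Until I do, my draft will say "strongest recovered."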